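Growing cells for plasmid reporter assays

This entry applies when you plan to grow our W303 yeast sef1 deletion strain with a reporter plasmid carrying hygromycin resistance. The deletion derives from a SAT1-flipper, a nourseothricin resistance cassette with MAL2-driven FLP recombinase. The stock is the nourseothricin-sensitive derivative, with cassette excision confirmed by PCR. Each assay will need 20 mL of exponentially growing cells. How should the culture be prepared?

The usual first choice is to pick a colony straight into hygromycin broth, and here that is right. Poor growth in selective liquid affects W303 cells that still carry the MAL2-driven flipper at SEF1 and are grown with nourseothricin, which is why those cells are kept on agar. This stock no longer has the cassette, and its medium contains no nourseothricin.

1. Pick a fresh plasmid transformant from a hygromycin plate, so that the culture starts with cells carrying the reporter.
2. Inoculate YPD (yeast extract, peptone, dextrose) broth containing the lab's standard hygromycin dose. Continued selection keeps cells that lose the plasmid from taking over.
3. Shake overnight at your normal growth temperature to obtain a dense starter.
4. Dilute into 20 mL of fresh hygromycin broth, because the cells need to return to exponential growth.
5. Follow the optical density so that all samples are taken at the same stage, then harvest and run the assay.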